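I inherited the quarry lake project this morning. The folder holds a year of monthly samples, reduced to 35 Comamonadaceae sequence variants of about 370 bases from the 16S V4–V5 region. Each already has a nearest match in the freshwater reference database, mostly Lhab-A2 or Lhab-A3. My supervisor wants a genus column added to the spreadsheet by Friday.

Could I just translate "Lhab" into *Limnohabitans*? That assumes the references are grouped correctly. With only a handful of informative positions, even a curated alignment can be wrong enough to matter, and Lhab-A2 looks to be part *Limnohabitans*, part *Polaromonas* kin. So the references need testing too.

I'll pull a broad selection from each tribe, plus long sequences of cultured strains from every surrounding genus. *Polaromonas*, *Rhodoferax* and *Curvibacter* must be there alongside *Limnohabitans*, or strays will have nowhere else to go. Then comes the crucial job of deleting every gap and letting MAFFT align the lot, my variants included.

I need likelihood and Bayesian trees, with the model chosen from these data, for four versions: old and new alignment, each untrimmed and cut to V4–V5. I'll believe clades supported in both new versions. If a tribe breaks up, I'll track which piece my variants follow.

I'll also inspect any probe sites within reach, remembering that Lhab-A3 lacks R-BT065 despite being *Limnohabitans*. Variants that wander or have contradictory signatures will get only their family and database label on Friday.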